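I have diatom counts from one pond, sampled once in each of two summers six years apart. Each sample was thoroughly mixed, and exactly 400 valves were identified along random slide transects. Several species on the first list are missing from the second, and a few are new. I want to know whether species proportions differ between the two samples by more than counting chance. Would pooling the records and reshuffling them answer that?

Yes, pool the 800 records and deal them randomly into two sets of 400, repeating 9,999 times. Calculate Bray–Curtis dissimilarity each time. If b shuffles match or exceed your observed value, p = (b + 1)/10,000.

Pooling misleads when it is subtracted as noise from a biomass decline, because the shuffles retain the falling totals. That calls for a baseline from halves of each sample. Your totals were fixed at the microscope and your question concerns proportions, which is exactly what shuffling tests. The conclusion applies to these two samples.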